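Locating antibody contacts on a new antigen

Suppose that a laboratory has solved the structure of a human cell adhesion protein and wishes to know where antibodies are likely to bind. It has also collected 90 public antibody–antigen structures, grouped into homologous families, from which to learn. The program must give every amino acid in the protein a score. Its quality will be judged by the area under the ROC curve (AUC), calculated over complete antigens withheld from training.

Within each training fold, label residues within 4 Å of antibody as epitope. All remaining residues, including the buried ones, form the background. Down-weight redundant sequences, add pseudocounts, and calculate L(a) = log[p_epitope(a)/p_background(a)] from the frequencies of each amino acid a.

Restricting the background to exposed residues seems natural, since antibodies touch only the surface. However, epitopes differ far more from the core than from other surface, and an all-residue AUC rewards that larger contrast. A separate exposure term does not fully recover it.

Score each residue as S = Σ(1 − 0.8d/k)L, summing over all residues at Cα distance d ≤ k. Tune k between 4 and 28 Å, expecting a wide optimum. Then form (1 − α)S + αE, tuning α, where E is minus the neighbour count in the half-sphere facing the side chain. Expect E to add only about 0.01 to AUC.

Use biological assemblies without antibody, and omit an antigen's other known epitopes from the test negatives. Because the table largely recognises surfaces, it should not be read as pure antibody preference.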